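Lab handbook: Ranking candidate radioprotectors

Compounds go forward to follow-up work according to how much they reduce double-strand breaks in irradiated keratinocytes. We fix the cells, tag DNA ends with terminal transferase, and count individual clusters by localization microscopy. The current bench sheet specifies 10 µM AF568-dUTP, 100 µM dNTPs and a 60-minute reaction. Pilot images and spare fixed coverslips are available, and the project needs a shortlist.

The tenfold excess of natural nucleotides is the warning sign. The enzyme probably adds them much faster than bulky dye-dUTP, leaving some breaks with invisible tails. Label the spare coverslips as follows before ranking anything.

1. Use pre-extracted, fixed and washed cells, so that reagents can reach the DNA.
2. Apply 100 µL of reaction buffer containing 50 µM AF568-dUTP, 10 µM total dNTPs and about 4 µL of kit transferase. Dye excess improves each end's chance of being seen.
3. Incubate for 12 hours at 37 °C, because dye addition appears slow. Use a dark, humid box to prevent bleaching and drying.
4. Wash three times in PBS and block for 30 minutes before antibodies, to limit background.
5. Vary dNTPs and duration on matched irradiated samples, since the recipe is only qualitatively established. Require a plateau in background-subtracted counts and a low enzyme-free control.
6. Confirm that damage raises chance-corrected overlap with Ku, because other free 3′ ends also label.
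7. Rank compounds against irradiated vehicle controls. Keep comparisons relative, as absolute detection efficiency is unknown.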